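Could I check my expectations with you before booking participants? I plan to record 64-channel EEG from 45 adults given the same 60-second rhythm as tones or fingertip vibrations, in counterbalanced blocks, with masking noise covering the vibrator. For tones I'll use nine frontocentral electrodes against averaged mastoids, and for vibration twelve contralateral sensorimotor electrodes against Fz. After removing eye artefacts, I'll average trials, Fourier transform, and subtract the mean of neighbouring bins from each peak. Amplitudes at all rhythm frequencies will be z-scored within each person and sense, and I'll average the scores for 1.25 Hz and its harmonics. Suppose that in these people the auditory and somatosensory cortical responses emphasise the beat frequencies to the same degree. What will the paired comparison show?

The first thing I'd weigh is whether the different electrodes and references could create a difference on their own. They will certainly change the amplitudes in microvolts. But conduction through the head is essentially independent of frequency in this range, so each montage scales a given source's peaks by a common factor, and z-scoring within each person and sense removes that factor.

To shift the beat score, a montage would have to pick up a substantial additional rhythm-locked source with a different spectral pattern. Yours are each suited to the dominant cortical response, and the masking noise deals with the obvious extra source, hearing the vibrator. Subtracting neighbouring bins removes most of the background, while counterbalancing spreads order effects across both senses.

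So, given equal cortical emphasis, I'd expect similar mean beat z-scores for tones and vibration, with individual differences scattered around zero. The paired comparison should be non-significant, apart from the usual 5% or so chance of a false positive.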